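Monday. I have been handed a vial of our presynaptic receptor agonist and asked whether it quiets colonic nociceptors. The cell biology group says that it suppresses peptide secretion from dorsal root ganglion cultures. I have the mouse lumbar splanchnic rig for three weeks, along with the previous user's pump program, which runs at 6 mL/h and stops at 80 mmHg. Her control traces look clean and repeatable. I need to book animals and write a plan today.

Before I reuse her program, I should ask whether it evokes anything this drug could remove. It finishes in about 100 seconds, and firing in such a short ramp shows no detectable dependence on substance P. I could get identical curves from a drug that works perfectly. A long fill to high pressure brings out a peptide component worth about a third of the response, so that is the stimulus I need.

1. I will keep atropine and nifedipine in the bath at 10 µM each. They suppress contractions and spare the peptide component.
2. I will set the pump to 1 mL/h and time pilot fills to 120 mmHg. Compliance affects the timing, so I will adjust the rate to get about 10 minutes and then fix it.
3. Each experimental colon will get two reference ramps to 40 mmHg, which must agree. Keeping them gentle should limit release before dosing.
4. I will pretreat separate colons with vehicle, our agonist or 10 µM aprepitant.
5. With treatment still running, I will deliver a single ramp from 0 to 120 mmHg.
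6. I will convert firing at each pressure to 100 × (firing − resting firing) / (peak increase in the second reference ramp), then compare curves and areas between groups. I must also check that treatment leaves compliance alone.

Aprepitant is my test of the assay. If blocking NK1 receptors does nothing, I have not shown that substance P was recruited, and I cannot call our agonist inactive.

Her short program is still useful as a separate experiment. Inhibition confined to the long ramp would fit a peptide mechanism, while inhibition of both would point towards excitability or transduction.

My report should say that this approach rests on little evidence, that slowness itself is not proven to be what matters, and that 120 mmHg is beyond physiological pressure.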